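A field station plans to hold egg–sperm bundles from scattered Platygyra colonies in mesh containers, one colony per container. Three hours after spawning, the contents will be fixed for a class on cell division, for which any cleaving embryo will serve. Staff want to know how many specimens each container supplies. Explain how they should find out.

A good answer notes that the count combines the products of different processes, and would overstate any one to which it was wholly attributed. Scoring rehydration as drink minus urine makes that mistake, by lumping stool water with water that the body keeps.

Here, embryos may be sired by neighbours or by their own parent. A few percent fertilisation can be all selfing, which may start late and be missed by sealed controls, so a claim about outcrossing would need offspring genotypes.

The staff are making no such claim. Selfing may well occur, but a selfed embryo is a usable specimen, and the total at fixation is exactly what they want.

They should mix each fixed sample gently, count cleaving embryos in several aliquots of known volume, and multiply the mean number per millilitre by the sample's volume.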